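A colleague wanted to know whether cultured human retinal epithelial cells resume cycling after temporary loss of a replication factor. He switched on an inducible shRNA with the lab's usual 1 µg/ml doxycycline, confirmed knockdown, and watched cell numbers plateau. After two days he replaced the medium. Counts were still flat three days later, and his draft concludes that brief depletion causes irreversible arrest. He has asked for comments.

Calling this arrest irreversible could mistake continuing knockdown for a lasting change in the cells. The dose may far exceed what the hairpin needs, and a medium change leaves some doxycycline behind. Nothing yet shows that the replication factor returned.

The main revision is to repeat the pulse at the lowest fully arresting dose. In medium with tetracycline-free serum, run roughly threefold doxycycline dilutions downward from the present concentration, with an untreated control. Continue until arrest weakens, then select the lowest dose that matches full induction in all repeats.

He need not change to tetracycline just because it binds less tightly. For VSG RNAi in bloodstream-form Trypanosoma brucei, doxycycline around 300 pg/ml can arrest fully yet permit recovery, whereas tetracycline takes about 2 ng/ml and may be more erratic. That guidance has a narrow basis, and neither its doses nor its timings can be assumed for human cells.

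With his own dose established, he should proceed as follows.

1. Induce long enough to establish arrest, rinse thoroughly, and replate without inducer, maintaining selection. Handle uninduced cells identically.
2. Measure cell numbers and target mRNA for at least three days, continuing well beyond the return of the target. Flat counts while it remains suppressed say little about permanence.
3. At washout, seed tenfold dilutions of both cultures. Calculate cloning efficiency as −ln(fraction of wells without colonies)/cells seeded per well. The induced-to-control ratio helps distinguish widespread recovery from outgrowth of a small minority.
4. Expose any recovered culture to the full routine dose. Renewed arrest supports true reversal, while continued division suggests a lost or silenced hairpin.

Carryover has not been proved in his first attempt. Washing out the original dose alongside the minimum and comparing transcript recovery would test it. For now, the draft can say only that no regrowth was seen within three days.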